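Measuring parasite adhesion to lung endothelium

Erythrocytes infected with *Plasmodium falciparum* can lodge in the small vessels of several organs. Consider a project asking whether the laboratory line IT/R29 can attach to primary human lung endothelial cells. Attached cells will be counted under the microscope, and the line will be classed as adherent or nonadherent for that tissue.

A rosetting line can score negative after an hour with trophozoites and still be able to adhere. IT/R29 behaves this way on HBEC-5i brain cells, and it does bind lung endothelium when started as rings. Leave unpurified rings on the monolayer overnight, then rest the slide face down on supports in warm, bicarbonate-free RPMI for 30 minutes. Because laboratories get differing results, run the short assay alongside, equally still, with matching medium and wash, plus positive and negative controls. Adopt the overnight start if it clearly binds better, and never assign nonadherence from the short assay alone.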